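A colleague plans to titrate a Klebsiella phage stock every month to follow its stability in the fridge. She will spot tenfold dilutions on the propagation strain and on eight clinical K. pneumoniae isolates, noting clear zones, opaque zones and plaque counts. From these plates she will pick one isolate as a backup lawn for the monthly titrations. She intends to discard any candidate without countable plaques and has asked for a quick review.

Her plan is sound. Discarding isolates on plate evidence would be a concern in a host-range survey, since some clinical K. pneumoniae that give an opaque zone without plaques still raise the phage titre in broth. She is choosing a lawn for counting, however, and an isolate that gives no plaques cannot serve that purpose, whatever it does in liquid. Broth cultures would add work without altering her choice. She should go ahead and take the isolate with easily read plaques and counts closest to those on the propagation strain.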